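Dear colleague,

Under a lamp, a brain slice carrying the voltage indicator Archon1 can lose several percent of its brightness within seconds, although the protein is famously stable. Possibly the tissue's own glow is fading, since the camera averages everything that shines.

Similarly, bacteria can lighten the brown wood extract they grow in. The lost colour offsets their increasing cloudiness, so a growing culture can look stalled. In both cases, a background presumed constant seems to move during the measurement.

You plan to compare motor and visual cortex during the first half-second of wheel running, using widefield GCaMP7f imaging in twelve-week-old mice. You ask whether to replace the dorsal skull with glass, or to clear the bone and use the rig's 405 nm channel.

Your moving background is blood, which absorbs the light you measure. Through cleared bone, running can bring a swift brightening and a slower dimming with no indicator at all, perhaps beginning with constriction of overlying vessels. That would inflate precisely your half-second, and violet correction may leave it in.

Choose glass, which is known to remove most of the fast artifact, though the slow decline survives. You can't spin blood out for a blank as one separates broth from bacteria, so prepare GFP-only mice with the same windows and expression pattern. Analyse them identically, compare each region at similar speeds, and call a response neural only where it clearly exceeds theirs.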